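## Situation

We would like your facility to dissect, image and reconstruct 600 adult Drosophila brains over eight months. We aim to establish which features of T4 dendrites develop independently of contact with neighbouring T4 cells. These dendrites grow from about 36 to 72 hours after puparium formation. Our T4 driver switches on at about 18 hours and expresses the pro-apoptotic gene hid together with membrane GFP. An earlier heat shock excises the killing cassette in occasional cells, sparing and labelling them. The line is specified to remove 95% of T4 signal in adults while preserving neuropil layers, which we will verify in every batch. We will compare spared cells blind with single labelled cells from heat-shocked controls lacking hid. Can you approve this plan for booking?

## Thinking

Your comparison requires that a spared cell has no T4 neighbours while its dendrite grows, so I looked at what could undermine that. Heat shock effects are shared by your controls, and blind scoring deals with biased tracing. Gross damage to the target tissue would show in your layer checks. The remaining 5% of signal could leave occasional surviving neighbours, but these should be labelled, allowing you to choose isolated cells.

That leaves timing. The 95% specification describes adults, whereas your claim concerns 36 to 72 hours after puparium formation. Switching on the driver at 18 hours starts hid production, but nothing you describe shows when the cells die. Suppose hid accumulates slowly, or young neurons resist it through apoptosis inhibitors and survival signalling. Neighbours could then extend dendrites, touch the spared cell throughout its growth and disappear late in pupal life. Every batch would pass your adult check, and you would classify features as independent of contact when they had developed with it.

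In favour of your schedule, hid can kill within hours in susceptible fly tissues. However, sensitivity varies with cell type and stage, and eighteen hours must cover expression, death and clearance across the whole population. Early removal is plausible, but I would not call it much more likely than removal that overlaps dendrite growth. Since normal-looking dendrites would fit either history, 600 adult reconstructions could not resolve the question.

Fortunately, the doomed cells carry membrane GFP, so we can look directly. Send us about six pupae each at 30, 36, 48, 60 and 72 hours, raised under your planned conditions, with matched controls expressing GFP throughout T4 without hid. We would measure remaining cell bodies and, above all, processes in the medulla layer where T4 dendrites form. This should take a few weeks.

I cannot approve the full booking yet, but I can approve that pilot. If neighbouring processes are essentially gone by 36 hours, the 600 brains can proceed unchanged. If they persist, you will need earlier or faster killing first.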